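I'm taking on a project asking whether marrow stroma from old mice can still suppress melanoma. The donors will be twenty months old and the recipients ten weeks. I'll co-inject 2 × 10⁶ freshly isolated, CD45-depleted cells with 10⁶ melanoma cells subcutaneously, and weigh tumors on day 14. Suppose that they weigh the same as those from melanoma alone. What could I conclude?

I would be reading a loss of function from a lack of effect at one high dose. That inference needs fully functional cells to work at that dose, which I can't take for granted. When activity declines as numbers rise, competent and incompetent cells can give the same blank result.

Here I'd be tempted to blame donor age, when the two-to-one excess of stroma might be enough to explain it. Fresh marrow stroma can markedly reduce melanoma growth at one cell per ten tumor cells, while the benefit shrinks at equal numbers and disappears at double. No one has established why. Other laboratories' results are mixed, too, so I need to see whether it holds in ours. All I could say is that this dose of old stroma had no detectable effect.

To learn about age, I'll lower the stromal dose to 10⁵, keep melanoma at 10⁶, and test young and old donors side by side against tumor cells alone, with about twelve recipients per group. I'll also run the young cells at 10⁶ and 2 × 10⁶ to check for the decline. If young cells suppress at 10⁵ and old cells do so significantly less, I'll have evidence of an age difference at that dose, which I'll then repeat with new donors.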